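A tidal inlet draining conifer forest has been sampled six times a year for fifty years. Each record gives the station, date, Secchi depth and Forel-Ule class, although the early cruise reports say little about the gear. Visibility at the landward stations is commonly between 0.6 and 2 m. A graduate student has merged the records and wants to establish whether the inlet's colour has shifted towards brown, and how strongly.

Ordinarily one would correlate colour with year, but this assumes that every crew could record the same classes. The scale has two parts, Forel (1-11) and Ule (12-21), and early crews may have lacked the second.

Suppose the water stays near class 15 and the Ule vials arrive halfway through. Every late reading then exceeds every early one. About half of all pairs straddle the change, and the others contribute nothing on average, so Kendall's tau comes out around 0.5 before tie correction, with no browning at all.

The same reasoning supplies a check. If a fraction p of turbid samples reaches 12 in full-scale years, n comparable samples should yield about n × p high readings. A Forel-only crew yields zero. Make this comparison annually, taking Secchi depths of 2 m or less as a provisional definition of turbid.

Where many are expected and almost none occur, discard the whole period, documented or not, since retaining its clear samples biases the baseline. Test from the start of consistent Ule use. Because the cap is inferred, compare periods at matched transparency, station and season, and report both trends.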